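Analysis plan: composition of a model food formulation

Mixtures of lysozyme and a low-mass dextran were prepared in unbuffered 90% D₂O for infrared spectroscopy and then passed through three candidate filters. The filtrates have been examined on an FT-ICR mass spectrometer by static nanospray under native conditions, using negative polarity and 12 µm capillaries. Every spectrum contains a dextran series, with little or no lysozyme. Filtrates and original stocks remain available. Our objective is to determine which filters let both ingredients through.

We will test the solvent before attributing any missing protein to a filter. D₂O can all but eliminate protein anions while leaving neutral polysaccharides largely unaffected, so good dextran peaks do not show that lysozyme would have been detected. The loss appears to come from sodium adducts formed during spraying, which high resolving power cannot prevent.

1. The primary control will be unfiltered mixture at identical concentration in H₂O and 90% D₂O. If lysozyme disappears from the latter, its absence from the existing spectra says nothing about filtration. Aliquots at 10, 25 and 50% D₂O will establish the trend.

2. Each solution will be sprayed from three separate 12 µm capillaries. We will collect both polarities from every capillary without retuning, keeping accumulation time and scan count fixed.

3. For each ingredient and polarity, we will compute R = S/N(H₂O) ÷ S/N(D₂O), where S/N is the signal-to-noise of the strongest peak. Where a peak vanishes, R will be reported as a lower bound.

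4. We will count sodium additions at intervals near 22/z, or 21/z when deuterium is displaced. Growing adduction with a far higher R in negative mode will be read as solvent suppression. A modest positive-mode decline, around twofold, may reflect isotope broadening alone. Neither desalting nor adding NaCl to H₂O can substitute for this comparison.

5. We will remeasure the filtrates in both polarities with openings near 1 µm. If needed, we will add ammonium acetate and raise in-source activation toward 100 V, as the instrument allows. Recovery will probably be incomplete, and activated spectra will not be used to judge association.

6. We will quantify lysozyme transmission by absorbance at 280 nm before and after filtration. A filter will be said to retain protein only if this measurement shows it.

The effect has been characterized for few analytes, and its droplet-level mechanism is unresolved. Our R values will therefore serve only for diagnosis, never for correcting concentrations.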